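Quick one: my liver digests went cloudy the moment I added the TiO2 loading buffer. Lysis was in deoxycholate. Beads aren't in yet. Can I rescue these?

Yes, very likely. The acid in the loading buffer precipitates deoxycholate, and most of your peptides should still be in solution. Keep the beads out until the samples are clear.

- Check that the pH is about 2 or below, then spin at 16,000 to 20,000 g for 10 to 15 minutes.
- Move the supernatant to fresh low-bind tubes, avoiding the pellet and any floating fat.
- Rinse the pellet with 50 to 100 µL of loading buffer, spin again and pool the supernatants to recover trapped peptides.
- Let them stand for ten minutes. If they stay clear, add the beads at your usual ratio. Treat every sample alike, and keep the pellets until you have data.

If the haze won't pellet, the likely reasons are liver lipid or the high acetonitrile content, which keeps some deoxycholic acid dissolved. Evaporate the acetonitrile, bring the sample back to a few hundred microlitres in 0.5 to 1% TFA, and add an equal volume of water-saturated ethyl acetate. Vortex for a minute, spin for five, and discard the upper layer. Repeat once or twice, evaporate the residual solvent, then desalt on C18 and redissolve in fresh loading buffer. Don't add ethyl acetate directly to the acetonitrile-rich mixture, because the phases may not separate.

High acetonitrile can also bring down salts, liver glycogen and some hydrophilic peptides. If the pellet is large, try resuspending it in 0.1% aqueous TFA. Deoxycholic acid stays insoluble, so if much of it dissolves, desalt that extract and add it back in loading buffer.

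Next time, acidify the aqueous digest to 0.5 to 1% TFA, spin out the deoxycholate and desalt before adding loading buffer.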